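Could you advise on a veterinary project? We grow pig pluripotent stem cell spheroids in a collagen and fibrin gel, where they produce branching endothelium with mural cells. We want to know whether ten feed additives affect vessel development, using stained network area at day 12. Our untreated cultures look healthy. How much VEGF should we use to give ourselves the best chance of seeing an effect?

Most people would titrate VEGF to half-maximal growth, but that point may not exist. In such cultures, supplements mainly shift internal assembly toward outward sprouting, and a compound can abolish vessels in just one condition.

Test every additive both in basal medium and with 50 ng/mL VEGF plus 20 ng/mL FGF2, on the same plate. Compare each with vehicle in the matching medium, and accept hits from either. This is unproven for pig cells in your gel, so first confirm that both media support networks and that supplements increase early sprouting.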